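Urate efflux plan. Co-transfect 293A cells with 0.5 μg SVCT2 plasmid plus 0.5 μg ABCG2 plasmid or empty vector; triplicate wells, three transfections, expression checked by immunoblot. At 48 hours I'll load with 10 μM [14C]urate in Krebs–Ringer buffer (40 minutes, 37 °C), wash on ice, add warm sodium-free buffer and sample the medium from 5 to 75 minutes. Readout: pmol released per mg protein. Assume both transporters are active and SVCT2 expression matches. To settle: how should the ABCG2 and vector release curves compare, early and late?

Release depends on both the efflux rate constant and the amount of urate inside the cells when sampling begins. Matched SVCT2 expression should give similar influx, but ABCG2 also pumps throughout the 40-minute loading period. The ABCG2 cells will therefore start with less label. This would be negligible only if ABCG2 removed little urate over 40 minutes, in which case it would also have little effect during the release period.

A rough first-order example shows the size of the effect. With equal influx of one unit per minute and illustrative efflux constants of 0.02 per minute for vector and 0.06 for ABCG2, the starting loads are about 28 and 15 units. By 5 minutes, vector cells release 2.6 units and ABCG2 cells 3.9. The curves cross near 30 minutes, and by 75 minutes vector cells have released about 21 units against 15. A threefold higher efflux constant thus produces a modest early lead and a late deficit.

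Sodium removal could also allow some reverse transport through SVCT2. With matched expression, this adds a similar exit route to both groups, but it would further reduce the early ABCG2 lead because vector cells hold more urate.

The ABCG2 curve should therefore rise faster initially, by less than the true difference in rate constants, and then flatten sooner towards a lower plateau. The vector curve should catch up and eventually overtake it, although whether they cross within 75 minutes depends on the actual rates, particularly background efflux. Equal or lower late release would not mean that ABCG2 is inactive. Parallel wells should be lysed immediately after the cold wash, or the starting load reconstructed from released plus residual counts. Expressed as a fraction of that load, release should be higher with ABCG2, and the early decline in the fraction retained gives the rate constants for comparison.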